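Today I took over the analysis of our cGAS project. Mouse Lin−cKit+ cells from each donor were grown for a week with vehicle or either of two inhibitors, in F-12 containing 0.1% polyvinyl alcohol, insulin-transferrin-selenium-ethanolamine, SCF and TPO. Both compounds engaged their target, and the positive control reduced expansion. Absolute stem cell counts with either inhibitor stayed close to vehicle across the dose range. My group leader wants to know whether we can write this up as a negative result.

Is there a reason to distrust these flat counts? cGAS feeds into interferon production, and dependence on basal interferon signaling can be hidden in albumin-containing media such as SFEM. Cells there differentiate quickly and release inflammatory cytokines that may cover for the inhibited pathway. Had these cultures been grown that way, I would want them repeated without albumin.

But the recipe is already the albumin-free polyvinyl alcohol medium that keeps those cytokines low. There is no added albumin to bind the compounds either, and we know they reached their target. The positive control shows that the assay can register a loss. A second medium is unnecessary for this question.

I'll do the ordinary paired analysis. For each donor, compound and dose, I'll divide the treated count by the vehicle count, average the log ratios across donors, and calculate a confidence interval. If the intervals exclude a loss large enough to matter, I'll report that cGAS inhibition did not appreciably reduce seven-day phenotypic expansion under these conditions. Any statement about repopulating ability would need transplantation.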